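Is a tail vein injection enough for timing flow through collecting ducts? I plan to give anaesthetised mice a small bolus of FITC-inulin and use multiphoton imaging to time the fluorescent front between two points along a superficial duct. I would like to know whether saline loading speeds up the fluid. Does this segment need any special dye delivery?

Ordinary intravenous tracer has the drawback of leaving duct cells unlabelled, but your measurement only needs fluorescent fluid. Inulin is filtered and reaches the lumen by itself.

Special delivery matters for calcium imaging, because subcapsular Rhod-2 AM scarcely marks these cells even with sulfinpyrazone. There you would micropuncture (10 µM, 5–10 nl/min, 15–20 minutes) and account for spontaneous, roughly threefold peaks with equal-length baselines and vehicle controls.

For your question, divide the distance along the duct by the front's travel time and compare saline-loaded mice with controls. Stay with the tail vein.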